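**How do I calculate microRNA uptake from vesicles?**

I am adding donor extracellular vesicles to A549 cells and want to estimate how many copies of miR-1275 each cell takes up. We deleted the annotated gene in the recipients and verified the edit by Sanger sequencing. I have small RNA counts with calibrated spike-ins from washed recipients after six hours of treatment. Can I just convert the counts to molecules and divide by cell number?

**Best answer:** First measure mature miR-1275 in untreated recipients alongside parental cells, because your knockout might still make it. Besides chromosome 6, it matches transcribed ribosomal repeats largely missing from older references. Searching T2T-CHM13 with the mature sequence will reveal the candidates.

Those matches need not produce mature RNA, and the deletion may have removed everything. Results across labs are mixed, so check your clone. If untreated recipients read at background, your calculation is reasonable. Otherwise, subtract their baseline and use labelled donor RNA to distinguish delivery from increased production.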